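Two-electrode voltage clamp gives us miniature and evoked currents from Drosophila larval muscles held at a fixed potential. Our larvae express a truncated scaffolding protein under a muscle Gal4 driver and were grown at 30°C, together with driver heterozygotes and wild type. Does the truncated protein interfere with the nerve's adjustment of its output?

An evoked current sums N quanta of size a, so N is mean evoked current divided by mean miniature current. The driver itself can lower a and elicit a compensatory rise in N. Losing compensation can therefore make N look wild-type.

To isolate the transgene, divide a and N by their driver-control values, giving m and q. Preserved current means mq = 1, so full compensation predicts q ≈ 1/m. Recheck shortfalls at 25°C with expression confirmed, as warmth can defeat compensation. The evidence comes from voltage recordings, so compare driver with wild type under clamp too.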